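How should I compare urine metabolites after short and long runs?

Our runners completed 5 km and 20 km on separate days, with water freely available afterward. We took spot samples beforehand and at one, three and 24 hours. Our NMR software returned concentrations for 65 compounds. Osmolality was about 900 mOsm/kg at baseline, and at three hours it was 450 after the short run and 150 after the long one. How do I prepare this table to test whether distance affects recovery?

Check which compounds can sensibly be divided by osmolality before you normalize anything. An unchanging reading gains a fold change of baseline osmolality over later osmolality. For you, that means twofold after 5 km and sixfold after 20 km, which would look just like a response to distance.

Begin with the spectra from three hours after the long run. Are the peaks correctly assigned, and do they stand clear of noise? A number in the export does not guarantee either. Count results under the quantification limit at every distance and time. If a compound broadly fails in dilute urine, discard it or confine it to comparisons where it can be measured, however good its baseline looks.

If just a handful of readings are low, leave them in with a flag. Use a censored-data model for true nondetects. Filling in half the detection limit creates exactly the sort of constant that division inflates.

Now plot raw concentration against osmolality on log-log axes. You want a slope around one. Little variation and a slope around zero argue against dividing. Repeat this within distance and time groups, since real production during recovery can offset dilution. This screen rests on arithmetic and has no benchmarked cutoff, so look at each slope's confidence interval and your replicate precision.

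Take compounds that ignore dilution out of the normalized table, note why, and study any important ones on their raw scale. Between the two checks, you may lose a sizable share of your list.

For those left, calculate log(concentration/osmolality). With µmol/L and mOsm/kg, the ratio is approximately µmol/mOsm. Fit your repeated-measures model, then take another look at hits that trace the reciprocal of osmolality.

Agreement with creatinine or probabilistic quotient normalization will not clear them, because both share this weakness. Comparing excreted amounts would help, but that requires complete timed collections, which you lack.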